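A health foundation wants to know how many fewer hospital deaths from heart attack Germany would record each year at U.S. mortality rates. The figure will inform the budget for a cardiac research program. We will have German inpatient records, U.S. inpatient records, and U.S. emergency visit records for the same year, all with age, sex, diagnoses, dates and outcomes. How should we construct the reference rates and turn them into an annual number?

**Analysis plan**

**Rationale.** Applying U.S. inpatient rates directly to German cases would exaggerate the excess. Germany counts emergency department deaths before admission, and U.S. inpatient files omit them, losing roughly an eighth of hospital heart attack deaths. The calculation would present that recording difference as additional German deaths.

**Cases.** We will use one diagnostic definition and retain transferred inpatients. Emergency patients sent to another hospital or released alive will not be added.

**Primary estimate.**

1. Within each sex and 5-year age group, we will count each country's inpatient cases, N, and their same-hospital deaths within 30 days, D.
2. For each U.S. group, we will count E, the unadmitted emergency department deaths with acute myocardial infarction listed first.
3. The reference rate will be (D + E)/(N + E), using U.S. counts.
4. We will multiply each reference rate by the corresponding German case count and sum the products to obtain expected deaths.
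5. Observed German deaths minus expected deaths will give the annual excess. We will repeat the calculation with uncorrected U.S. D/N for comparison.

Some added deaths could be out-of-hospital arrests that Germany would not classify as infarction, so this correction may go too far.

**Sensitivity analysis.** Using inpatient records alone, we will remove stays with matching admission and discharge dates from both countries. Each rate becomes (D − D0)/(N − N0), where N0 and D0 are those stays and their deaths. The standardized mortality ratio should fall about as much as under the primary correction. This version will not supply the annual total, because it drops more than a quarter of deaths where recording is complete and could conceal differences in early care.

**Reporting.** We expect most of the gap to persist. Much shorter U.S. stays and possible differences in severity prevent us from calling the excess preventable. The foundation will receive the corrected total as the planning figure, with the uncorrected total and both mortality ratios alongside it.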